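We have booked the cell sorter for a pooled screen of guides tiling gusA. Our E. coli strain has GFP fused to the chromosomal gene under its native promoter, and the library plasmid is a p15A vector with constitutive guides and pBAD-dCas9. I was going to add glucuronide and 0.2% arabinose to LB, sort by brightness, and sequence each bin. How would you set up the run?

Leave the arabinose out. That much can turn down the native gusA promoter, crowding effective and ineffective guides into your dim bins, and normalizing to controls cannot separate them afterward. Meanwhile, the dCas9 that escapes from uninduced pBAD can be sufficient for knockdown approaching 100-fold.

Because that depends on strain, plasmid and medium, first run a no-guide clone and several likely strong guides through the cytometer with glucuronide alone. If they separate well, sort under those conditions. If all stay bright, introduce arabinose in very small steps, keeping only doses that preserve control brightness.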